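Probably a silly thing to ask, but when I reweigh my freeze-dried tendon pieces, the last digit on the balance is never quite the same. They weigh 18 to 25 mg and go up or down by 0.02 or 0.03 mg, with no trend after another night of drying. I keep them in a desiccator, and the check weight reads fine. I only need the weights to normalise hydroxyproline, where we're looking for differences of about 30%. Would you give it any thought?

No, your weights are fine. At worst, 0.03 mg on an 18 mg piece is under 0.2%, which is tiny beside a 30% difference. The hydroxyproline assay itself will usually vary by several percent.

That much wobble in the last digit is normal for a balance reading to 0.01 mg. Incomplete drying would show as a continuing fall, and moisture uptake as a rise, so small changes in both directions after another night mean you have reached constant weight.

Keep taking the pieces out of the desiccator one at a time, since dry tendon picks up moisture from the air. Use the weights you already have and go ahead with the hydrolysis.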